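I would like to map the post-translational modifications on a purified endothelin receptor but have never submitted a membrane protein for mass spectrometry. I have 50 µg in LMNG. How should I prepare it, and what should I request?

Request intact mass to see which modified forms coexist, plus LC-MS/MS peptide mapping to locate the sites. Call the facility first, because LMNG interferes and barely dialyses away. Let them remove it, and send the receptor snap-frozen, unboiled and without DTT, ideally at 0.5 to 1 mg/mL. Include the exact construct sequence, expression host and buffer recipe.

Allow 10 µg for intact mass on a C4 column, with and without PNGase F, and 25 µg for separate trypsin and chymotrypsin digests after S-Trap or SP3 cleanup. Reserve 15 µg for follow-up, such as phosphopeptide enrichment, or an in-gel digest if detergent persists.

Ask them to search for phosphorylation, N- and O-glycosylation, cysteine palmitoylation, oxidation and the deamidation PNGase F leaves at glycan sites. A semi-specific search will catch signal peptide removal and N-terminal clipping.

Mention palmitoylation explicitly, because endothelin receptors carry it on their tail cysteines and routine workflows often lose it. Request brief TCEP reduction, N-ethylmaleimide blocking searched as a variable modification, digestion near pH 7 and a gradient to high organic. Loss of 238 Da steps after neutral hydroxylamine confirms it.

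Finally, get the coverage map and site localisation scores. Transmembrane gaps are normal, and an unobserved region may still be modified.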